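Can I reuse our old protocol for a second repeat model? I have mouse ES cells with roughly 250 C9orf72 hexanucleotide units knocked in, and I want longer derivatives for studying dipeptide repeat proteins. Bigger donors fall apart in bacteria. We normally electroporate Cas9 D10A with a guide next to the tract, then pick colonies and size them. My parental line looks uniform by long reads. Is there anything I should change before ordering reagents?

Keep your protocol. The reason to change enzymes would be a triplet repeat such as FXN or TCF4. At those loci a nick may give no detectable expansion, whereas an adjacent double-strand break from wild-type Cas9 lengthens a small percentage of clones.

You have the C9orf72 hexanucleotide, so that concern does not apply. Nicking does expand this motif, with gains outnumbering losses by very roughly five to one. Cutting both strands often causes contractions and deletions here, and it usually leaves an indel at the cut site.

Go ahead with D10A and your adjacent guide, and subclone some untreated cells alongside. Compare each colony's repeat PCR with the parent, and do not treat a failed reaction as a long allele. Send promising clones for long reads to establish length, purity and mosaicism, and sequence both flanks.

Experience across labs is mixed, and shorter starting tracts tend to expand less often. Count the real expansions on an initial plate and use that frequency to decide how many more colonies to pick.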